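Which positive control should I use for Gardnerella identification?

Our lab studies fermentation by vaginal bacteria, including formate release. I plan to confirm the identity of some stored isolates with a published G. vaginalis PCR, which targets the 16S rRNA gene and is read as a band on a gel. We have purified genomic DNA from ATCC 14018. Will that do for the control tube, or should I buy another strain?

Most people would reach for the type strain DNA, and here that is the right choice.

ATCC 14018 causes trouble when it stands in for the species in formate experiments. It secretes no detectable formate in anaerobic culture, while UPII 315-A does secrete it. Your control, however, only has to supply a 16S rRNA gene that the primers recognise. Amplification of purified DNA does not depend on which acids the cells released, so a formate producer offers no advantage.

Set up the run as usual:

1. Check the published primers against the ATCC 14018 sequence and note the expected product length. Check their stated specificity too, because 16S sequences distinguish Gardnerella species poorly.
2. Extract DNA from your isolates, carrying an extraction blank through the same procedure.
3. Quantify the control DNA and dilute it to the input that the protocol recommends. Freeze small aliquots so that you do not keep reopening the stock.
4. Prepare one master mix in a clean area. Dispense enough reactions for the isolates, the extraction blank, a water control and the positive control.
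5. Add the templates, leaving the ATCC 14018 DNA until last to limit carryover, and use the published cycling conditions.
6. Run the products beside a size ladder. Accept the run if the positive control gives the expected band and both negative controls lack it.
7. If an isolate is negative, test its extract with general bacterial 16S primers to confirm that it contains amplifiable DNA.

A missing band in the positive control would send you to the reagents, the cycler or the condition of the DNA. A band of the target size in either negative control would call for a repeat with clean materials.

There is nothing extra to buy for this job. Use the ATCC 14018 DNA you already have.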